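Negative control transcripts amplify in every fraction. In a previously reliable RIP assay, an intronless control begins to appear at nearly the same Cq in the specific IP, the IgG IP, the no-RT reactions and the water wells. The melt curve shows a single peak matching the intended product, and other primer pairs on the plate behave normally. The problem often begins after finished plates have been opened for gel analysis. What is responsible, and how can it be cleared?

This is almost certainly carryover of that assay's PCR product from opened plates. Genomic DNA or sticky beads would not explain positive water wells.

Discard the working primers, water and any opened mix that may have been exposed. Clean benches, racks and pipette exteriors with fresh 10% bleach, leave ten minutes, then rinse. Use filter tips, and open finished plates only in another room with dedicated pipettes.

Run several water controls with fresh reagents first. If they amplify, replace the primer stock. Once they are clean, retest the no-RT samples, and repeat from untouched RNA or a new IP if those remain positive.

If contamination persists, move the primers outside the old amplicon. A dUTP/UNG mix helps prevent recurrence, but cannot destroy earlier product made without dUTP.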